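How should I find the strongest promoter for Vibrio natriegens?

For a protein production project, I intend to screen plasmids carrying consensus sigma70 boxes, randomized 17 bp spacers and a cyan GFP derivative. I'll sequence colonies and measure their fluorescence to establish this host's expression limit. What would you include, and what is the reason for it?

Include the same pool without boxes and a 15 bp spacer library. Match DNA and competent cells, then compare yields and each position's motif frequencies, also against chance.

In E. coli, with mVenus on p15A, your design yields skewed clones, bright and dim alike. Your host needs checking. Limited evidence points to selection during cloning, but its cause is unknown. Toxic reporter RNA and disrupted plasmid replication or resistance are only possibilities. Don't trust weaker translation to prevent it.

If only your main library is skewed, treat it as selected and report its maximum as a lower bound.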